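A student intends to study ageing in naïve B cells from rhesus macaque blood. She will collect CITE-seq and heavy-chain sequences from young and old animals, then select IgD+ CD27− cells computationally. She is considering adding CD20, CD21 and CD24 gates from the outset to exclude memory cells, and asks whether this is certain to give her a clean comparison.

**1. What could go wrong with IgD and CD27 alone?**

In human blood CITE-seq, that gate can admit many cells classified as memory, and unequal shares between groups can imitate changes within naïve cells. Findings vary between labs. In macaques this is a risk that she needs to test.

**2. Are the added gates certain to work?**

No. Even in human computational gating, they can leave about two thirds of the contaminants, with the link to disease intact. They also sacrifice cells, possibly including ones she wants, and the human boundaries may not suit macaques.

**3. What should she do?**

She should start with conventional gates and confirm that CD27 resolves an IgD+ CD27+ population. In a few animals of each age, she should score isotype and mutations per sequence, using memory cells as positive controls. Isotype misses unswitched memory, while light mutation alone doesn't prove contamination. If memory-like sequences are common, she should review staining, pilot the extra gates, recheck purity and yield, and confirm age effects in individually classified cells. If both groups are unswitched and nearly unmutated, she should keep the conventional gates.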